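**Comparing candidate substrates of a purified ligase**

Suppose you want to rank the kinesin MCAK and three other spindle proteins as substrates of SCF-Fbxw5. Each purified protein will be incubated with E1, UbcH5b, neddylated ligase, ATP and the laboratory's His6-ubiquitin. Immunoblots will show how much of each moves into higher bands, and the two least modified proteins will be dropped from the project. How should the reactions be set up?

Run the comparison with untagged ubiquitin. SCF-Fbxw5 modifies MCAK weakly with His6-ubiquitin and much faster with the untagged protein, so the planned assay could eliminate a good substrate. Changing the E2 is no remedy, since the problem occurs with both UbcH5b and Cdc34.

For MCAK, combine 0.2 µM substrate with 75 µM untagged ubiquitin, 170 nM E1, 1 µM UbcH5b and 0.15 µM neddylated ligase. Add ATP and incubate for 45 minutes at 30°C. Alternatively, use 0.25 µM Cdc34, which is much more efficient on MCAK, with 0.05 µM ligase for 15 minutes. Start the other candidates under the same conditions, each with a no-ligase control, and take earlier samples so that you can compare them before they plateau. Detect products by blotting for each substrate.

If you wish to keep the tagged stock for ranking, first test both ubiquitins at equal concentrations on every weak substrate and one strong one. Use the same E2, matched times before each substrate's plateau and no-ligase controls. If only some substrates slow down, redo the ranking with untagged ubiquitin. If all do, switch to untagged or validate a fresh stock. If none does, keep the stock for those reactions and seek the weakness elsewhere.

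This check separates selective from general slowing without identifying a mechanism. Positive charge on MCAK might repel the tag, an untested idea, or the tagged construct or preparation might be less active overall. Whether other substrates are affected is not established.

A clear ligase-dependent ladder with His6-ubiquitin still shows that a protein can be modified. Dropping two proteins, however, means trusting weak signals, so make that choice from the untagged reactions.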